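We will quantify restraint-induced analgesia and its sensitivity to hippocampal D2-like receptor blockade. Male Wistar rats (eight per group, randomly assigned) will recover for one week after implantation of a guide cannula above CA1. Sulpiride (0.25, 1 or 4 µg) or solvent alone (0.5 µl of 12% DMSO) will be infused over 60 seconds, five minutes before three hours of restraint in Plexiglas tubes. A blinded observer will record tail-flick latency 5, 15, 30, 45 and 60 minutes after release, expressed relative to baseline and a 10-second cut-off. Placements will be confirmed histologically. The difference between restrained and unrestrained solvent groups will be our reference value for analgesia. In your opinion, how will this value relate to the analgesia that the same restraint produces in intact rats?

I need to ask what separates these solvent-treated rats from intact ones, and whether it changes their response to restraint. Anything that simply shifts latency in both solvent groups will largely subtract out.

My first thought is the DMSO, which can affect membranes and neuronal excitability. Here, though, the dose is only 0.06 µl of neat solvent, delivered slowly and more than three hours before the first post-restraint reading. It should dilute and clear quickly. It is present as restraint begins, so an interaction is conceivable, but it would have to disable enough hippocampus to alter a response driven substantially by hypothalamic, brainstem and spinal circuits over three hours. That seems unlikely at this volume and concentration. Unrestrained rats receive the same infusion, which covers any direct effect on pain sensitivity.

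Next I consider the surgery and infusion handling. A cannula causes local injury, and handling can itself produce brief analgesia. If that persisted in the controls, it could narrow the difference. However, a week is a normal recovery period, the track is small, and the effect of a minute's infusion should have faded long before testing.

I also wonder about the measurement, since restraint can change tail temperature and the 10-second cut-off can truncate large responses. Both would apply equally to intact rats tested in the same way. They could influence the absolute score, but give me little reason to expect a gap between cannulated and intact animals.

I expect the restrained-minus-unrestrained solvent difference to be a reasonable estimate of the analgesia in intact rats, similar in size and time course, typically strongest soon after release and then declining. Only an intact comparison would demonstrate equivalence, but I see no likely substantial bias, and this is the appropriate reference for the sulpiride groups.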